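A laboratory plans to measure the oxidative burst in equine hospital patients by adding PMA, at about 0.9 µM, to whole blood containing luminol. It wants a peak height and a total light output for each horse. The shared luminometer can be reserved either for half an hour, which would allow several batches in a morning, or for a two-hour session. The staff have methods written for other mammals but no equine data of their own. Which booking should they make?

Most people would try the half-hour booking first, since mammals such as pigs and deer are reported to peak at 10–15 minutes. Horse whole blood at this dose, however, peaks at around 50–60 minutes. A half-hour run ends while the light is still increasing. It underestimates both peak and total, and it can make a slow responder appear to be a poor one.

The delay may belong to horse neutrophils, or it may come from the dose or the handling of the tubes. Recording through to a clear decline deals with either possibility. The following procedure is workable, although its dose, temperature and duration have not been shown to be the best.

1. Collect heparinized blood and begin within 30 minutes of sampling.
2. Combine 10 µl of blood with 90 µl of 10⁻⁴ M luminol.
3. Start the reaction with 10 µl of 10⁻⁵ M PMA. Give a parallel tube buffer instead, to show the unstimulated signal.
4. Read every 5 minutes for 90 minutes, holding the tubes in the dark at 37.5 °C between readings.
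5. Plot the curves before discarding anything. If the slowest has not turned downward, continue until it clearly falls.
6. Take each horse's highest reading as its peak, and calculate the area under the curve over the same interval for all horses.

The expected timing comes from equine patients, mostly warmbloods with gastric ulcers. It is only a starting estimate for healthy horses, and a different dose or temperature might shift it. A laboratory setting up the assay should therefore follow its first few samples for 90–120 minutes and fix its routine from those curves. This takes an afternoon, whereas a curve cut short can be replaced only by drawing more blood.

The laboratory should reserve the two-hour session and plan on at least 90 minutes of readings at the outset.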